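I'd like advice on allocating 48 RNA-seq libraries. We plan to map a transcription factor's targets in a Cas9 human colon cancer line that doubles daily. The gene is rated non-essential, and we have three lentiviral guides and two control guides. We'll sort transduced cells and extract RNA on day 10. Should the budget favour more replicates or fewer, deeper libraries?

Both options stake everything on one date long after the perturbation, and precision can't recover an effect that has been offset by then. Clipping a pregnant rat's aorta with the customary gap nearly abolishes flow, yet tissue measurements days later show a milder deficit, probably because the animal compensates.

Your pool might also return towards normal, through adaptation or overgrowth by cells that retain function. You would then pay for a very precise underestimate.

Settle the day first. In dividing mouse progenitors, a large day 3–5 response can vanish by about day 7, even with sorting and a non-essential target. Evidence from other labs is mixed, so check your line. Spend 18 libraries on days 3, 4 and 10, with your three guides and three control cultures each day, and measure protein loss. Put the remaining 30 into six replicates per guide, controls included, on the earliest day when fold changes agree across guides. If you can't pilot, book day 4, since a null at day 10 alone would be inconclusive.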